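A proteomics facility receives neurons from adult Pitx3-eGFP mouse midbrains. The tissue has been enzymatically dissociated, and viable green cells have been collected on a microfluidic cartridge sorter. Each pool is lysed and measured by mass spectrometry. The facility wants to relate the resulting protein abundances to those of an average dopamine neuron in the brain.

Start with what is labelled. A fraction t of green neurons in tissue has little dopamine transporter (Dat), and roughly half of those are non-dopaminergic.

Let Dat-low cells reach the tube with probability a, and Dat-high cells with probability b. The collected Dat-low fraction is s = at/[at + b(1−t)]. Rearranging gives their relative recovery, a/b = [s/(1−s)]/[t/(1−t)].

Adult isolation can turn about a tenth into half or more, possibly because long-projecting neurons survive poorly. Setting t = 0.1 and s = 0.5 gives a/b = 9.

A protein with per-cell amounts L and H in the two groups averages sL + (1−s)H. A Dat-high-specific protein is therefore halved, and about a quarter of the pooled cells are non-dopaminergic. Viability gates pass these healthy neurons.

Since lysis makes the mixture permanent, reduce s beforehand by requiring a Dat-Cre-driven red reporter alongside GFP. Report that this omits Th-positive, Dat-low subtypes. Recovery is poorly characterised across instruments, so measure s cell by cell in an aliquot, and t in age-matched sections including the midline, scoring GFP, TH and Slc6a3.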